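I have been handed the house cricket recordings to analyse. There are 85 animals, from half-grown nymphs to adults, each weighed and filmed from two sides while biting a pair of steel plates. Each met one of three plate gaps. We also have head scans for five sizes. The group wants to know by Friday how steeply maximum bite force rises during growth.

The nymphs had to open wider, so my instinct is to boost their readings using one force-angle curve. But that assumes every size bites best at the same angle. If nymphs peak wider, the adults could be the handicapped ones, and I would push the exponent the wrong way. I need an optimum per size.

First I'll divide each force by the cosine of its misalignment with the sensor, multiply by contact over tip out-lever, and correct any sensor leverage differences.

Rotating each scanned jaw gives fibre length L, pennation φ and in-lever Li at every angle. With muscle volume V, out-lever Lo, and stress σ and shape β from a close relative:

F = σ exp[−β(1 − L/Lopt)²] (V/Lopt) cos φ Li/Lo.

For each size I'll fit the angle where L reaches its optimum, Lopt, then regress that angle on mass. I'll scale each curve to peak at one, divide each bite by its curve's value, and refit.

Evidence for shifting optima comes from one ant species, so I won't presume a direction. Afterwards, my residuals should show no trend with angle.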